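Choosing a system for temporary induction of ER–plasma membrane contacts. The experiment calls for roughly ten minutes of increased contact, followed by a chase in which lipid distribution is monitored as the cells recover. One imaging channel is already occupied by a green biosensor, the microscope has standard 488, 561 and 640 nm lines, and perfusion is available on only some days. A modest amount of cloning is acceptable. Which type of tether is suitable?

Use an iLID tether with SspB micro, and reclone the biosensor with a red tag. This tether reverses with a half-time of several minutes without perfusion, but imaging a green sensor at 488 nm would reactivate it during the chase. Keep any rigid spacers short, since longer ones make contacts clear more slowly and less completely.

Label the tether with HaloTag and a 640 nm dye, and keep expression low. Start with weak 200 ms pulses at 488 nm every five to ten seconds for ten minutes, then follow lipids at 561 nm. Confirm that puncta clear, and include an illuminated control lacking one tether half.

If the sensor must stay green, take one endpoint image per dish at different chase times. For continuous green imaging, an abscisic acid tether is an option on perfusion days, although washout takes hours and can be incomplete. Avoid rapamycin, which is effectively irreversible.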